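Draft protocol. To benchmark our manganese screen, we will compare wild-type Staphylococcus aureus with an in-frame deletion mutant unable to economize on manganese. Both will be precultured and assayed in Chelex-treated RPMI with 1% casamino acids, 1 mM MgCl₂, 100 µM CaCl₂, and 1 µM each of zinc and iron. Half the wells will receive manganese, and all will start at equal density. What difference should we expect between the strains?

Comments. Unequal inocula would be most reviewers' first concern, but you match the starting densities.

What matters more is whether your baseline really lacks what the addition provides. If that need is already met, treated and untreated samples converge. A purified binding protein can show no stabilization by its true ligand, probably because it still holds ligand from the cells that made it. Stripping the protein can reveal the response.

Your baseline lacks manganese but contains iron, and 1 µM iron is enough to reverse this kind of mutant's defect. Enzymes that accept either metal are the probable, though untested, explanation. Expect little or no difference between strains, which could persuade you that a good benchmark mutant is useless. Revise as follows:

1. Leave manganese, iron and zinc out of both the overnight preculture and the assay base.
2. Dilute 1:100 into five conditions: base, each metal alone at 1 µM, and all three.
3. Divide mutant by wild-type blank-corrected density before the plateau. Expect a ratio below one in the base, rising with manganese or iron.
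4. Confirm manganese specificity with the metal-binding protein calprotectin, which should produce the defect, and its variant that cannot bind manganese, which should not.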